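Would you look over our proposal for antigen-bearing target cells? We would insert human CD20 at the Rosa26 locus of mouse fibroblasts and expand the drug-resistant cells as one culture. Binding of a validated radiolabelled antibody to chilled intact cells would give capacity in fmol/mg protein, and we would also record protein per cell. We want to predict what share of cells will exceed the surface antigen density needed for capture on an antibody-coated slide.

The usual calculation converts binding capacity into one copy number and compares it with the capture threshold. Its flaw is that a uniform culture and a mixture of bare and crowded cells can give the same number.

Such mixtures do occur after targeted integration. Antibiotic-resistant HEK293 Flp-In pools show a wide range of GPR18 levels, including undetectable ones, even though Flp-In gives even expression of some other receptors. That does not tell us how CD20 behaves in fibroblasts, but a similar spread would let many cells wash off a slide predicted to hold them all.

Begin by staining chilled live cells with a fluorescent antibody against extracellular CD20. Include the unmodified parental fibroblasts to define what counts as detectable, and collect single-cell intensities by flow cytometry. Leave the cells unpermeabilised, since the slide touches only their surface.

If you see one narrow positive population, keep your original calculation. If all the cells sit near background, work on detection first. If you see a broad population or negatives, the first thing to try is the following calculation.

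Find the mean copy number, M = 0.602 × Bmax × P, where Bmax is your capacity in fmol/mg and P is picograms of protein per cell in the same preparation. With an antibody as ligand, this counts antibody binding sites, so state the capture threshold in those units too. Remove background from the intensities and set any negative results to zero. Resample them, including the zeros, and rescale so they average M. The share above the threshold is your prediction.

For a provisional answer before the cells can be stained, keep M constant, assign zero to a fraction f, and draw the remainder from a lognormal with mean M/(1 − f). Use illustrative f values of 0, 0.25 and 0.5, and vary the expressers' coefficient of variation from 0.35 to 1.5. If capture is adequate in every case, go forward with the design. If the verdict shifts, stain before ordering slides.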